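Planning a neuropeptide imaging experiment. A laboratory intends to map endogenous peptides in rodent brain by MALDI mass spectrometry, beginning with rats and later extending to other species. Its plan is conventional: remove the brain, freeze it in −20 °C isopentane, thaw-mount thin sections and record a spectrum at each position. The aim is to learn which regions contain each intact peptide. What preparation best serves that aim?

A frozen brain retains enzymes capable of working again, whereas a brain heated to 95 °C has lost most of that activity permanently. In rats, the conventional plan yields many intact neuropeptide signals two to six times below those of heated tissue, with stronger fragments and some peptides missed entirely. Freezing one minute after decapitation does not prevent this. Postmortem proteolysis is the best explanation, although easier extraction or ionization could supply part of the improvement.

The fresh brain should therefore be brought to 95 °C in a conductive stabilizer, using minimal compression, and then stored at −80 °C. Minor tissue damage can occur while leaving 150 µm images serviceable.

In other rodents, expect a benefit and check it by heating one hemisphere while freezing the other at an equal delay. Image them side by side under a sprayed, isotope-labeled peptide standard. The result that should change your mind is a failure of parents such as dynorphin A(1–8) to rise and fragments such as A(2–8) to fall, or damage too coarse for your pixels. Short of that, heat first and freeze afterward.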